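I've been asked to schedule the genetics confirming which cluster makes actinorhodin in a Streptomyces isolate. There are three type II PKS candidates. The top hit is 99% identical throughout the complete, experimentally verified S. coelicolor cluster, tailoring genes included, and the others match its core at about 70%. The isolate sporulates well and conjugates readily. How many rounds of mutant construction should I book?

DNA transfer often wrecks such timetables, but this strain conjugates readily.

My schedule does depend on choosing a target by resemblance. Moderate similarity in conserved genes probably reflects pedigree more than product, and a runner-up with the right decoration genes can be the sole producer. The record across labs is mixed, so that needs checking when the evidence is a modest lead on a few core genes.

Here I have near identity across an entire proven pathway. The genes responsible for the molecule's distinctive features are already in my top hit, so there is no conflict to resolve. I'll book one round for its ketosynthase deletion and one for routine complementation, with none for the other clusters.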